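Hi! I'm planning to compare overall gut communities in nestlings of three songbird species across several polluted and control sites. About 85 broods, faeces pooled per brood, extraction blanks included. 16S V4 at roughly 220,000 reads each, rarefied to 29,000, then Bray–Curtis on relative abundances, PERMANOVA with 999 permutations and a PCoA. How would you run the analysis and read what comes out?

The natural reading is that separation by species or pollution status reflects differences in overall gut composition. I'd screen contaminants using the blanks, remove chloroplast and mitochondrial reads, rarefy, and fit species, pollution and their interaction with each brood as one sample. Test species with permutations within sites, and test pollution by permuting whole sites, since those are its replicates. Report R² alongside p, which cannot fall below 0.001 with 999 permutations. Use the PCoA to display the pattern, and betadisper to see whether groups also differ in spread.

What might give you pause is discarding about 87% of the reads. That would matter if the distances depended on very rare taxa, but Bray–Curtis is driven by abundant ones. At 29,000 reads, a taxon at 1% gets about 290 reads, one at 0.1% gets about 29, and even one at 0.01% is detected roughly 95% of the time. The taxa you lose contribute very little to the distances, and subsampling noise should be far smaller than the variation between broods. All groups are also thinned randomly to the same depth.

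So the straightforward reading holds, and using every read should give practically the same ordination and effect sizes. With similar dispersions, a significant species or pollution term indicates a shift in average community composition, and an interaction means the pollution-associated shift differs among species.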